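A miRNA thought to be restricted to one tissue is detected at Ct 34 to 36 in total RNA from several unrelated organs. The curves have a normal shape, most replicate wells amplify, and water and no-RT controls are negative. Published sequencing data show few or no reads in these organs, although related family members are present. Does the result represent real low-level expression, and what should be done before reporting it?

Probably not. Cross-reaction with a related family member is the likeliest explanation, since even 0.1% detection of a relative at Ct 25 would give about Ct 35. Normal curves and clean water and no-RT controls cannot exclude that. Other possibilities, in order, are nonspecific RT products, residual genomic DNA, carryover from the expressing tissue, and real miRNA from blood or a rare cell population.

I would work through the following, starting with the quickest decisive test:

1. Run synthetic versions of the relatives through the whole assay in carrier RNA, at the levels found in those organs. If they reproduce the signal, you need a more selective assay. Late Cts that track a relative's abundance across organs are a useful early clue.

2. Compare DNase-treated and mock-treated aliquots. Every organ carries the miRNA gene, and some stem-loop assays detect it weakly, mostly after RT, so no-RT wells can stay blank. If DNase removes the signal but spares your reference miRNA, DNA was responsible. Run 10 ng of RNA-free genomic DNA with and without DNase to check susceptibility and digestion.

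3. Dilute the synthetic target in the same carrier RNA, from about a million copies down to a few, with ten or more replicates at the low end. Define the detection limit as the level at which 95% amplify. Occasional failed wells suggest that you are already near it.

4. Test knockout tissue if available, since any signal there is background. Otherwise, use RNA from a species that lacks the miRNA. Both lack the gene too, so a negative result does not exclude DNA in your samples.

5. Extract fresh samples with clean tools and an extraction blank, keeping the expressing tissue and synthetic standards elsewhere. Loss of signal indicates carryover. Perfuse the organs if blood could be the source.

6. If the signal survives, confirm it with a different chemistry or deeper small RNA sequencing, counting only reads that distinguish the family members. Sequencing the qPCR product is of little help because the primers overwrite most of the miRNA. Detecting the primary transcript in DNase-treated RNA supports local production, and cell sorting or in situ hybridization can identify a rare source.

Without that validation, report the Cts, RNA input, any DNase treatment and fraction of positive wells, and describe the result as "a trace signal that could not be distinguished from cross-reactivity or assay background." Don't calculate fold changes from it or use it to challenge the tissue restriction.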